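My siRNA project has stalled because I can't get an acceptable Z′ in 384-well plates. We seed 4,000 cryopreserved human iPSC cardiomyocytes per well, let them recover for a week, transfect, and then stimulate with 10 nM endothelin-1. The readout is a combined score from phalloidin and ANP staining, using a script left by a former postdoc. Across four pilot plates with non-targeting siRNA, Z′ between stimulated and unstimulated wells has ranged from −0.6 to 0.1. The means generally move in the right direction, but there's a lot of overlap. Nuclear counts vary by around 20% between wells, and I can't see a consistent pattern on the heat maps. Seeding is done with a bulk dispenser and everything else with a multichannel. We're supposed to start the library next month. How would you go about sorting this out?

My best bet is a weak readout, compounded by uneven cell numbers. Endothelin-1 changes area little, if at all, in these cells, so phalloidin may be diluting a useful ANP signal. Detected actin fiber area can even fall while intensity rises, so a score that expects both to increase may partly cancel itself out.

Start with your existing images. Check the segmentation on about twenty wells and how the script combines features, then calculate the direction of change and Z′ separately for each feature. Try the percentage of cells with perinuclear ANP above a threshold set from each plate's unstimulated wells. If that does much better, drop the composite. Also plot each readout against nuclear count within each control group, since a strong correlation points to density.

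Cell number is my second suspect, and I'd aim for a CV near 10%. Keep the suspension gently mixed, prime the dispenser generously and rest plates for 20 minutes before incubation. Multichannel aspiration can strip cells at random, so use partial exchanges at a fixed tip height, leaving 15 to 20 µL. Bare patches in whole-well images are the giveaway. Fix a spare plate the day after seeding: uneven counts implicate seeding or attachment, while even counts implicate later handling.

Third, serum or transfection stress may be raising baseline ANP. Run one plate comparing untransfected cells with your usual and half lipid doses, in current medium or after 24 to 48 hours without serum, each with and without endothelin-1, using 16 wells per condition. Use a fresh peptide aliquot with 0.1% BSA as carrier, since it sticks to plastic. A higher dose is unlikely to help. Stain a duplicate plate for proBNP after about 18 hours, which often gives a wider window. Brefeldin A for the last three hours can help retain the signal.

Confirm the best condition in two independent runs, including EDNRA siRNA to show you can detect a real hit. Staining can miss moderate effects, so also check a partial EDNRA knockdown against NPPA and NPPB qPCR. If only qPCR detects it, don't read screen negatives as inactive. A consistent Z′ around 0.3 is workable for a replicated siRNA screen. Between zero and 0.3, use triplicate plates or move to 96 wells. If it stays negative, delay the library.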